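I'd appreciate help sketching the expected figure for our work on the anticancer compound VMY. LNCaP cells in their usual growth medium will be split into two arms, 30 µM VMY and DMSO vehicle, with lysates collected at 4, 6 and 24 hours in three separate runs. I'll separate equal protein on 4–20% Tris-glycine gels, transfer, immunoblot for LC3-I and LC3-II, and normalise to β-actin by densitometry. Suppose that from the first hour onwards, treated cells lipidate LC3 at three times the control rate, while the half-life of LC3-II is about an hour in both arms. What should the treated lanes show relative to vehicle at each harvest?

Let's draw LC3-II as a pool filled by lipidation and drained with a one-hour half-life. We set vehicle at 1. Tripling the input moves the steady state to 3, and the remaining gap halves every hour. Starting at hour one, we get 2 at hour two, 2.5 at hour three and 2.75 at hour four.

We might worry that VMY also impairs lysosomes, since slower clearance would raise the same band. But a threefold rise by that route needs a half-life near three hours, and we have stipulated one hour in both arms. It doesn't alter this sketch, although demonstrating that premise experimentally would take a bafilomycin comparison.

Now we walk through the handling. DMSO and medium ageing are covered by time-matched vehicle, the gradient gel can separate the two LC3 forms, and their unequal transfer and antibody recognition largely cancel when we compare LC3-II with LC3-II. The step that could treat the arms differently is washing, because LNCaP cells attach loosely and a day of drug may loosen them further. Equal protein loading corrects for having fewer cells, so we would need substantial selective loss or actin degradation to shift the ratio. Collecting floating cells and checking actin against total protein at 24 hours is enough to cover that.

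So we draw a stronger LC3-II band, at about 14–16 kDa, in every treated lane, with actin-normalised values of about 2.75 times vehicle at 4 hours, 2.9 times at 6 hours and 3 times at 24 hours. Within the blot's linear range, these will look like one roughly threefold plateau, with no continuing build-up overnight. Actin should be even, while LC3-I may be fainter or little changed, depending on how quickly it is replenished.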